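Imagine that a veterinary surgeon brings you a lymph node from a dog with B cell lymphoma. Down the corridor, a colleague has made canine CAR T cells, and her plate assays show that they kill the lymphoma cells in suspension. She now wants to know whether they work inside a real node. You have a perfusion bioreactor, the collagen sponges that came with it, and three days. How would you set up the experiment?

Your most important decision is what holds the tissue. Lymphocytes drift out of a sponge sandwich into the medium, probably because little anchors them, and viability drops. You would be losing your targets before treatment began.

So leave the sponges in the drawer. Surround four 3 mm cubes with 300 µL of 0.5% agarose at 40 °C, allow it to solidify, and perfuse with 10 mL of medium. A day later, add labeled CAR T cells to that medium, one for each B cell in the tissue. Give a matched chamber untransduced T cells. After two more days, compare live B cells between the chambers, and cut sections to see whether the labeled cells are really inside.

Some of you will object that agarose pores are too small for a T cell. Yet some cells do arrive, whether through the gel or through gaps, and they are enough to reduce B cells measurably.

This approach comes from one laboratory's experience with human tissue. For dogs, first try both mounts, count the escaped cells, and check viability against fresh node.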